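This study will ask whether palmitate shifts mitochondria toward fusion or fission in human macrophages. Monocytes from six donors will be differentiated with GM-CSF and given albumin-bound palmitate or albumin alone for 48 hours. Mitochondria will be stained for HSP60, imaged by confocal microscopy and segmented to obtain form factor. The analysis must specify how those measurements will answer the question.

Baseline. We will first calculate control form factor as perimeter²/(4π × area). These macrophages have dot-like mitochondria, so we expect values near 1. From there, budding, unresolved clustering and elongation all increase the score, and equating an increase with fusion could reverse the true conclusion.

Size and shape. Object length and area will be compared with each donor's controls fixed on the same day. A reviewer unaware of treatment will classify high-scoring objects in the raw images. Segmentation will be repeated at neighboring thresholds, and objects that separate will be flagged as possible clusters or thin-necked buds.

Follow-up. If findings are unclear, parallel 48-hour samples will undergo electron microscopy to compare means and distributions of maximum Feret diameter, each profile's longest span. Smaller profiles will count as compatible with fragmentation, allowing for thinner tubules or loss of large mitochondria.

Reporting. An increase will be described as reduced circularity. We will favor elongation only with longer, smooth tubules, and fission only with small budded or dumbbell objects among smaller fragments.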